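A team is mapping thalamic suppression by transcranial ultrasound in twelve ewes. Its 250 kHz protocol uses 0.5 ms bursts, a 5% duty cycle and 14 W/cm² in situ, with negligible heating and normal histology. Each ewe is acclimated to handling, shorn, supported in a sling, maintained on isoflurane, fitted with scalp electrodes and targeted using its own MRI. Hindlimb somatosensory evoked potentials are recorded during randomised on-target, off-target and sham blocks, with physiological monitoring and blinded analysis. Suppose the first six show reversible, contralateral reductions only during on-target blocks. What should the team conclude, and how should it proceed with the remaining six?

A reversible reduction confined to the contralateral response and to on-target blocks is what local suppression of the somatosensory relay should produce. The question is whether the acoustic energy could generate that pattern by another route.

Some of it will travel through the skull to the cochleae, and the 100 Hz pulsing implied by these settings could be audible. Off-target sonication should also stimulate hearing, however, and an auditory or arousal effect would be unlikely to depend on both target and side. Vibration could disturb the scalp electrodes, but it too should appear during off-target blocks. Energy absorbed as heat is reported to be negligible, while recovery and normal histology argue against injury.

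Isoflurane depresses evoked potentials, and a ewe held in a sling may drift in temperature, ventilation or blood pressure. Such changes would not repeatedly follow randomised blocks or spare one side, and monitoring should reveal them. Anaesthesia may still alter how readily the thalamus responds, so the size of the effect might not carry over to awake animals.

The remaining uncertainty is anatomical. At 250 kHz the wavelength in brain is about six millimetres, and the focus is usually considerably longer than it is wide. Individual MRI improves placement, but some energy could reach neighbouring nuclei or passing thalamocortical fibres. That limits how finely the map can be read without undermining the regional effect.

The team can provisionally conclude, with reasonable confidence, that sonicating the targeted thalamic region reversibly suppresses hindlimb somatosensory transmission under isoflurane. The remaining six ewes should go through the same protocol, with randomisation and blinding intact, and all twelve should be analysed with the animal as the unit of replication. Stopping now risks overstating the effect, and altering the procedure would split a small cohort to address explanations that the existing controls already make unlikely.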